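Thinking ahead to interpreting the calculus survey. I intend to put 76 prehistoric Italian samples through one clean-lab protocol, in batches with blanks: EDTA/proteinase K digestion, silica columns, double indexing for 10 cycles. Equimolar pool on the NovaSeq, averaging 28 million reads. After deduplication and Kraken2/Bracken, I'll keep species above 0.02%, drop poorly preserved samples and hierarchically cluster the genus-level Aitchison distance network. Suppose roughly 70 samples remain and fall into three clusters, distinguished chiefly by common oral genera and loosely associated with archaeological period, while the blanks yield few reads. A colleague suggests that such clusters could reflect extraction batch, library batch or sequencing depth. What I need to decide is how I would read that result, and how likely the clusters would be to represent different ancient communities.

Depth is the easiest to size up. Even if only a tenth of 28 million reads survive deduplication and are classified, the 0.02% cutoff corresponds to roughly 560 reads. A library five times shallower would still have about 100. Aitchison distance is sensitive to taxa dropping to zero, but at these counts detection depends on relative abundance and hardly on depth. The common genera separating my clusters would have thousands of reads or more.

A batch could create clusters by adding DNA or by changing what is recovered. Reagent contamination would bring in mainly water, soil and skin organisms, and substantial carryover between samples should show in the blanks. Neither fits sparse blanks and clusters defined by oral genera, especially with the poorly preserved samples removed. Recovery can vary with fragment length and GC content, but every sample gets the same digestion, columns and modest ten indexing cycles. Separate runs of that protocol would have to shift abundant genera enough to rival the severalfold differences usual between people, which is unlikely. Spreading periods across batches costs nothing, and displaying batch and depth beside the dendrogram will let my colleague see how they fall.

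The loose association with period is also reasonable for a biological pattern, since contemporaries differ in oral health, diet and the maturity of the plaque that mineralised.

I would therefore read the three clusters as very likely reflecting real differences among the preserved oral communities, with batch and depth minor contributors. I would describe each by its distinguishing genera and report the link with period as a modest association.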